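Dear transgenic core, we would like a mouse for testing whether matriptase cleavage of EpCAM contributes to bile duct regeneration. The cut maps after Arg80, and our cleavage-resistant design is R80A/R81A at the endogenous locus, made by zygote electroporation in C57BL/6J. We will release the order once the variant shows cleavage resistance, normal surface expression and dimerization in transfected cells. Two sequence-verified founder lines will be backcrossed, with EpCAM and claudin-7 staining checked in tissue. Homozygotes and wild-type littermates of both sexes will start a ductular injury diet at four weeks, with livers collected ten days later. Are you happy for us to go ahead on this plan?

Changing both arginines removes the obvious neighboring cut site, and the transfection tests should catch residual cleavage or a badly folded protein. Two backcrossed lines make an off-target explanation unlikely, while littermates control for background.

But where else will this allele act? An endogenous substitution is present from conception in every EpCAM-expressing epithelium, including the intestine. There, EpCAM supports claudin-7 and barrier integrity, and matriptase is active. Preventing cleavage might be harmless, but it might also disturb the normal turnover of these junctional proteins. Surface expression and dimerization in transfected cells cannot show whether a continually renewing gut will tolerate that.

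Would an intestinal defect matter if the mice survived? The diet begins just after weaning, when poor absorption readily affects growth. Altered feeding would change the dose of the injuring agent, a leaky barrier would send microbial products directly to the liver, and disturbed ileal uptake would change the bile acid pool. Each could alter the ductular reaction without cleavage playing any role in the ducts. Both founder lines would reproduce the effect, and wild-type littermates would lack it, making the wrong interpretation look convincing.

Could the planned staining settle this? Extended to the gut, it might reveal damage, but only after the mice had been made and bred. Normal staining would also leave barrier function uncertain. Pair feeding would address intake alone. Could a smaller edit lower the risk? Only Arg80 is mapped as the residue before the cut. Changing Arg81 is insurance, and nothing in the plan reveals whether it buys more than it costs. That knowledge comes from animals: the double alanine can behave like a null, with most homozygotes dead before four weeks, even though the protein dimerizes and stains normally. A single glutamine at Arg80 can prevent most cutting while letting mice live well beyond your day 38 harvest, although their gut is not entirely normal. Support for this is limited, and it does not establish whether the number of changes or the choice of residue is responsible.

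I would ask you to redesign the order as R80Q with Arg81 untouched, keeping your cell tests and two founder lines. Confirm reduced cleavage by blotting tissue from the first homozygotes. Then compare a few uninjured homozygotes with wild-type littermates through day 38 for survival, growth and intestinal permeability, and start the diet only if their baseline condition leaves a liver result interpretable.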